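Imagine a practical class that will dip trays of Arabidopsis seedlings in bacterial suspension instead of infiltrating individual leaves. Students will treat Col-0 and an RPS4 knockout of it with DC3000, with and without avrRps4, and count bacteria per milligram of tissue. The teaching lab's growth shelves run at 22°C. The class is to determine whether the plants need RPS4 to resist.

Would equal resistance show that RPS4 is unnecessary?

Only under those conditions. After infiltration, the knockout resists normally at 22°C, partly through SNC1, but is fully susceptible at 24°C.

Will dipped seedlings behave likewise?

That is not established, and even infiltration results differ between labs. Check by growing and infecting both genotypes at both temperatures.

How should the class decide?

Calculate protection as the log count without avrRps4 minus that with it. If wild type stays protected and the knockout loses more protection at 24°C, measure RPS4's contribution there and report both.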